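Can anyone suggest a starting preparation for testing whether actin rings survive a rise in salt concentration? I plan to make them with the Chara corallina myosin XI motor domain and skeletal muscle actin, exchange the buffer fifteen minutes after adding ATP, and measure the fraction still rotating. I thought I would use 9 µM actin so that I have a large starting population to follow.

Your survival measurement needs mature rings before the exchange, and that much actin could leave you with hardly any. Heavy loading promotes streams, reduces ring numbers and stretches formation from about ten minutes to twenty or thirty.

Use 2.4 µM, aiming for around 15 filaments/µm². To verify this, divide your fluorescent filament count by the imaged area and the fraction labelled. Ten minutes after adding ATP, mark the rings that rotate in place as your starting population. Remake any chamber that keeps streaming with less actin before you change the salt.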